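Whatever is most plentiful in a mixture can steer it, however mild each molecule may be. That's the thread through today's reading.

Lipid vesicles are tested for leakage in saline, which is there to balance osmotic pressure. Citrate-coated gold nanoparticles release dye from them in that medium, but hardly at all in low salt. Perhaps salt stiffens the membrane or clumps the particles. The salt-only blank gives no warning.

Pyridine is the standard solvent for joining sugars to alcohols through phosphate. With reactive sugars, there is so much of it that it displaces the activated phosphorus group and consumes material meant for the product. The chemistry is different, but again the medium turns out to be a participant.

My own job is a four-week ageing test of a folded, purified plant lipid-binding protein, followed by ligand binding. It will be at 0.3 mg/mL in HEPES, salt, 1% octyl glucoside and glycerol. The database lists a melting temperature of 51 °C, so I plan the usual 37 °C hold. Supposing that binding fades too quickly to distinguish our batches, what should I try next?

I too have a helper in vast excess that I never vary, so its small effects could add up as the salt's and pyridine's do. The detergent might favour unfolding by coating exposed hydrophobic surfaces. Good batches would then look short-lived because I had partly melted them.

For my protein that's only a suspicion. The wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold melts around 37 °C in 0.75% CHAPS, against 49 °C without, probably because of the detergent, and needs holding near 25 °C. But other labs' results differ in both size and sign, so I can't borrow that shift. I'd measure melting curves from 20 to 95 °C in my formulation and without octyl glucoside. If 37 °C lies within the transition, I'd restart below its onset, 10–12 °C under the midpoint, and compare binding on days 0, 1, 3 and 7 with a −70 °C reference.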